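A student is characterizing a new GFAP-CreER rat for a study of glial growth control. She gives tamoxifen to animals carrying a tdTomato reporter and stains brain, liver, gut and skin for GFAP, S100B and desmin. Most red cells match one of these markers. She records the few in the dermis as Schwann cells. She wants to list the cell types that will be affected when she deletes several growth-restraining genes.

**What could her panel miss?** It cannot identify endothelium, so labeled vessel lining can pass for neighboring Schwann cells.

**How should she look?** She should stain for CD31, find skin vessels first, and count the fraction of their endothelial cells carrying tdTomato in confocal stacks.

**Would a few cells matter?** They could. In mice, a GFAP-CreER driver can reach enough skin endothelium to cause angiosarcoma in nearly every animal when Ptpn12, Pten and Trp53 are deleted, although Pten/Trp53 loss leaves vessels looking normal. That evidence covers one mouse line, so her rats need their own count.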